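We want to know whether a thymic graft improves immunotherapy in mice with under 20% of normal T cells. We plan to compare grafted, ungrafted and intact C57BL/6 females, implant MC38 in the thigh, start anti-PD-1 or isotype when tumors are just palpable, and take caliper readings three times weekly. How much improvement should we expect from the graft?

That depends on how much work you are asking the restored cells to do. Replenishing something improves performance only if it was in short supply for the task, and an easy task can be finished with a fraction of the normal stock.

A barely palpable MC38 tumor is small and immunogenic, and the T cells that survive depletion can apparently handle it once PD-1 is blocked. All three hosts may therefore benefit, leaving even a successful graft looking useless.

Anti-PD-1 alone can hide severe lymphopenia, so establish a deficit before trying to repair it. Pilot the antibody against isotype in intact and ungrafted mice at several starting sizes, including 100–200 mm³. Laboratories disagree about whether those larger tumors respond even in normal mice, so you need your own answer.

If no size separates the hosts, give every arm 12 Gy locally and one intraperitoneal dose of cisplatin at 4 mg/kg when tumors reach 100–150 mm³. Follow with antibody or isotype at 10 mg/kg two, five and eight days later. Intact mice can then benefit while severely depleted ones do not. Confirm that gap in your hands, and then add the grafted group.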